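# Use a red reporter in yeast after abrupt glucose removal

When budding yeast move abruptly from glucose to carbon-free or minimal ethanol medium, even constitutively expressed mNeonGreen becomes dim and uneven, while mScarlet-I holds up. Dividing a green sensor by a red reference then misleads, because the ratio can fall and vary between cells without any change in what the sensor detects. Swapping the colours only moves the problem into the denominator.

The same shifts strongly acidify only some cells, about a fifth in carbon-free medium, so acid quenching is a possible cause. Reported practical experience puts the pKa near 5.4 for mNeonGreen and 4.0 for mScarlet-I, with stressed cells reaching as low as pH 4.7. However, the acidic cells also survive less well, and they might instead degrade or damage the green protein.

For flow cytometry after these shifts, use mScarlet-I as the reporter and divide each single cell's red fluorescence height by its forward-scatter height (FSC-H), a measure of size. Size tracks constitutive expression, and this readout avoids the green signal whatever makes it dim. The method has been used in practice, though without an accuracy comparison against the two-colour ratio. Revalidate your sensor with a known stimulus, because changing the fluorophore can change its performance. FRET-type sensors cannot simply be converted this way.

Before interpreting reporters in glucose-deprived cells, shift three cultures expressing both proteins from matching constitutive promoters. Keep identically washed controls in ample glucose. Examine single-cell distributions before the shift and at 4 and 8 hours. If green dims or becomes uneven while red still tracks size, use red/FSC-H. If red also stops tracking size, trust neither readout. If green/red stays one narrow peak at its starting value, keep the ratio. This detects the problem without identifying its cause.

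Steady red can be leftover protein, so it does not prove ongoing expression. If you stain to exclude dead cells, avoid propidium iodide, which shares the red channel.

The dimming is established for abrupt shifts in the laboratory strain BY4741. Check other strains, and cultures that gradually exhaust their glucose, which can also split by pH. Check rich ethanol medium too, where pH shows no clear split but becomes skewed by 8 hours.

Keep two-colour normalisation for ordinary growth or brief nitrogen limitation in ample glucose. After an abrupt shift to carbon-free or minimal ethanol medium, use a revalidated mScarlet-I reporter divided by forward scatter.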